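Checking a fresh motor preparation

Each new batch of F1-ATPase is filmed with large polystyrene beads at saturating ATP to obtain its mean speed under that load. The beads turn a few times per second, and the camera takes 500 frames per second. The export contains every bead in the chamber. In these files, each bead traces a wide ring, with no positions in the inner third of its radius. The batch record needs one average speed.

1. Confirm that all beads are represented. Speeds can come out low when blurred rotors are discarded, or when noise crosses an orbit's center and loses turns. Those cases call for directional spectra. Here every bead stays well clear of its center, so ordinary angle tracking is appropriate.
2. Fit each circle and unwrap atan2(y − y₀, x − x₀) about its center. The fast sampling makes successive angles unambiguous.
3. Divide the slope of angle against time, in radians per second, by 2π to obtain revolutions per second.
4. Record the mean across all beads, since none needs excluding.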